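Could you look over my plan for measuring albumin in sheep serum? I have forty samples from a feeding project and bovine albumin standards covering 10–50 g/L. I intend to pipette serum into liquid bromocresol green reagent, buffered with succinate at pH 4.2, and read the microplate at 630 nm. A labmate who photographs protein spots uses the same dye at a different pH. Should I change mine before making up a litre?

Keep pH 4.2. Raising the buffer by about one unit is worth testing when bromocresol green and its buffer are dried on filter paper, where a conventional recipe can give a calibration two to three times shallower and the wet spot's pH need not match the stock's. Your reagent stays liquid in a plate, which is what the recipe was designed for. Check its pH with a meter, run a reagent blank, standards and control serum, and read promptly at a fixed time, because other serum proteins gradually add colour.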